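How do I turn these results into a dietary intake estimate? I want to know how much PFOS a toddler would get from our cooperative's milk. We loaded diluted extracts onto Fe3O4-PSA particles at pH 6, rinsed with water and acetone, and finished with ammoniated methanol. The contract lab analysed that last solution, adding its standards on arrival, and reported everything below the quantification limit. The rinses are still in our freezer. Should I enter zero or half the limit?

Best answer: Enter neither yet, because your PFOS is probably in the acetone. Unlike an anion-exchange cartridge, Fe3O4-PSA can give up long-chain PFAS to half a minute in acetone, with no base required. Your lab probably measured the leftovers, which would understate intake. Send the acetone rinses in fluoropolymer-free tubes and caps. Evidence on sequential rinses is thin, so also run spiked milk and measure each fraction, adding labelled standards after elution. Once recovery is confirmed, multiply the new milk concentration by daily consumption and divide by the child's body weight.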